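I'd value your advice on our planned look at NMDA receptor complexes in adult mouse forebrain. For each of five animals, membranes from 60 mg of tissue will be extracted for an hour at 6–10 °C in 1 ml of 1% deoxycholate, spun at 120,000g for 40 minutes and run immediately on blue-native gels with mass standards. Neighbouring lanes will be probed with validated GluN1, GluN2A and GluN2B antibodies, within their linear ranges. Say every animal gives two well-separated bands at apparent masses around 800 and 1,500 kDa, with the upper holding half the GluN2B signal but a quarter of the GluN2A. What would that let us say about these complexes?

Following the receptor from tissue to blot, the first place it can be left behind is the pellet. Postsynaptic receptors resist mild detergents, and selective loss could skew the subunit distributions. However, 1% deoxycholate at alkaline pH extracts them well, and 10 mg of detergent is a reasonable excess over the few milligrams of membrane protein you should have. Blotting equivalent pellet and supernatant fractions would show how far your result extends to the whole tissue.

In the gel, receptors carry detergent, lipid and dye, which could make their migration misrepresent their size. That can help explain why a tetramer of roughly 550–600 kDa appears near 800. To create the second band, though, a distinct subset would have to carry about 700 kDa more apparent mass in every animal, with a preference for GluN2B. Variable coating would much more probably shift or smear a band, so this limits the accuracy of the masses without undermining the two classes.

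At transfer, the larger species may stay in the gel more readily. That would alter the absolute fractions, but should affect both subunits similarly and preserve their ranking. Differences in antibody affinity largely cancel because each subunit is compared with itself within a lane.

With GluN1 in both bands, you could therefore say that extracted forebrain NMDA receptors fall into two reproducible size classes, and that the share of GluN2B in the larger is about twice the share of GluN2A. The lower band fits a receptor tetramer with little else attached, and the upper fits a higher-order assembly, probably with associated proteins whose identity needs purification or antibody shifts. This does not mean that the upper band contains twice as much GluN2B as GluN2A, since their total amounts are uncalibrated. Nor does it tell you whether the two occupy separate receptors or share triheteromeric ones.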